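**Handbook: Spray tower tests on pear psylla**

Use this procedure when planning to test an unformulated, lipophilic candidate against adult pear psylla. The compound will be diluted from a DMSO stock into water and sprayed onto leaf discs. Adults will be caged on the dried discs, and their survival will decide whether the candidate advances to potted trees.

Deaths on a sprayed disc come from contact with a dried deposit, so the count reflects the carrier as well as the compound. Against adult Asian citrus psyllids, VU041 leaf residues are over a hundred times more potent with 0.01% Tween-80. That is a reason to check our own candidates.

1. Prepare a moderate and a high dose, each with and without 0.01% Tween-80. Increasing the dose alone may not reveal activity.
2. Hold DMSO at 0.1% and use one cohort, so that paired treatments differ only in surfactant.
3. Spray control discs with each vehicle to expose any harm from the carrier. Expect mortality below 10%, and lower or replace Tween-80 if it kills controls.
4. Record intoxication and death separately at 24, 48 and 72 hours, because residues can act slowly.
5. Remove background deaths with (T − C)/(1 − C), where T and C are the proportions dead on treated and matching control discs.
6. Retain Tween-80 if it improves kill, and leave it out if both sprays work equally well. Never drop a candidate solely because a surfactant-free spray failed.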